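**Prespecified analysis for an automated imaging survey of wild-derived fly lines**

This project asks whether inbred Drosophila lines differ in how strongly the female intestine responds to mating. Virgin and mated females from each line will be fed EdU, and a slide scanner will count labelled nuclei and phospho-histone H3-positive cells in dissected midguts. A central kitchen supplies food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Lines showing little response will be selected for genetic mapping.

Ranking lines by their mated/virgin ratio alone could select those with the most stressed controls. Standard preservatives do not always stop slime from growing in virgin vials, where the absence of burrowing larvae probably favours it. Microbial stress can raise stem cell division as much as mating does. If most of a line's virgin vials are affected, it can look like a convincing nonresponder with very little scatter. The following steps will precede selection.

1. **Pilot.** Virgins from each line will be kept on EdU food at the survey's density, temperature and transfer interval. Staff will look daily for a glistening or tacky layer.
2. **Suppression.** If a layer develops, Nipagin will be doubled to about 3 g/L across all lines and both mating states, with solvent held constant. No controlled dose comparison supports this amount, so we will confirm that it keeps food clean without reducing survival or egg output. As Nipagin can affect the microbiota, we will retain the usual recipe if food stays clean and virgin proliferation is low.
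3. **Transfers.** All flies will receive fresh food every 48 hours, or every 24 hours if slime persists.
4. **Exclusions.** Surfaces will be scored at each transfer. Slimy vials will be omitted from the main analysis and reported by line and mating state.
5. **Estimation.** Guts will be collected at a fixed time after mating. We will report absolute counts, ratios and confidence intervals, using the vial as the unit. EdU also marks endoreplicating cells, so mitotic counts will be the primary outcome.
6. **Retesting.** Apparent nonresponders with high virgin counts will be retested in both mating states under standard and slime-suppressing conditions. If virgin counts fall and a response appears, we will treat husbandry as the likely cause. Where both states are low on clean food, we will check insemination and timing alongside a known responsive line.

A line will enter mapping as a nonresponder only if its virgins have clean vials and few mitoses, and its interval excludes the smallest meaningful effect, fixed before scanning.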